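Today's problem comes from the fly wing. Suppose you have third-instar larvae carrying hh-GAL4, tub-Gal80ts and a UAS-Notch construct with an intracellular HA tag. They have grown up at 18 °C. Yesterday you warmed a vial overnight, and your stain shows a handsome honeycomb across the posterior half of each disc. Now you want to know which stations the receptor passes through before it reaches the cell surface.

Most of us would begin sampling after six or eight hours of warmth, assuming nothing appears sooner. By then, the first molecules have had time to finish the journey, and newer ones are filling in behind them.

So try two hours at 29 °C. You might predict an empty disc, but look closely and you can find isolated posterior cells, labelled among dark neighbours. Perhaps cells escape repression at different moments, though that is untested. Either way, you get individual cells without making clones.

Focus down to their nuclei, because the new Notch sits around them in ER puncta. An apical image could miss these, and you need Calnexin to avoid calling them endosomes.

Now put the remaining larvae back at 18 °C and fix them at intervals. Expect Golgi at roughly one hour, the whole apical membrane at two, and endosomes and nucleus as well at four. Verify each with markers. These timings rest on limited, qualitative evidence, so run your own series, lengthening the warm period if no cells appear.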